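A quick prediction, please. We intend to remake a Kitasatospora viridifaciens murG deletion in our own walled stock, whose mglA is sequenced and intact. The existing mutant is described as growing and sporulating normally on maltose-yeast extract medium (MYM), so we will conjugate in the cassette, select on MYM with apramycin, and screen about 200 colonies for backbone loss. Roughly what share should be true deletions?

A defective backup gene would be the first thing to exclude, and your sequencing has done that.

Notice, though, that you are inferring how to obtain a strain from how it behaves once it exists. A description of growth covers only cells that have already survived construction. For a wall mutant, getting that far can require quite different conditions.

So normal growth on MYM says little about your screen, and the likely share is zero. Resistant colonies may appear, but expect them to retain murG. You might then blame your construct, or doubt that the existing mutant is real.

This deletion is recovered on high-sucrose LPMA and only then grown on MYM. The cause is unknown, and there is no reliable percentage for LPMA either. Change your selection plates to LPMA, with 20% sucrose, and give them one to two weeks at 30°C. Screen for backbone loss on LPMA too, since that second crossover is when the gene goes. Verify by sensitive PCR that no intact copy persists, and transfer to MYM promptly, where you should see the normal growth described.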